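Cysteine modification is meant to reveal how a site on a transporter affects binding. When the site faces the cytoplasm, however, the cell membrane limits the reagent's entry. Replicates can agree closely on a partial inhibition that becomes complete once enough detergent is added.

Antibiotic tests on catheter pieces implanted in rodents have a comparable weakness. Intact tubes become plugged with host material, which probably shields the bacteria, so an active drug can appear to fail. Using more animals would not open the tubes. In each case, restricted access introduces a bias that repetition preserves.

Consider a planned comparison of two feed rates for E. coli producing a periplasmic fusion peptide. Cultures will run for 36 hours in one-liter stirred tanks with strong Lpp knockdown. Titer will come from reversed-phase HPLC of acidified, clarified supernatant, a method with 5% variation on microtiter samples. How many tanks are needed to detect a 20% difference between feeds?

The precision quoted belongs to samples whose contents may be much easier to extract. Where an enclosure limits recovery, replication merely sharpens an estimate of the accessible fraction. These tank cultures shed outer membrane vesicles, which probably exclude the peptide from acid extraction much as the cell membrane protects the cysteine. HPLC can miss nearly all the product. Both feeds might look equally poor, or a difference in recovery might pass for a difference in yield.

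The number of tanks therefore cannot yet be calculated, and clear peaks from spiked standard would not change that. Run pilot tanks at both feed rates. Solubilize untreated supernatant by heating in SDS sample buffer, and quantify it by Tricine SDS-PAGE with a standard series on every gel. Assay the same early, middle and late samples by HPLC. Unless the methods agree within replicate error throughout, base the sample size on tank-to-tank variation in gel titers, allowing for densitometry's lower precision.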